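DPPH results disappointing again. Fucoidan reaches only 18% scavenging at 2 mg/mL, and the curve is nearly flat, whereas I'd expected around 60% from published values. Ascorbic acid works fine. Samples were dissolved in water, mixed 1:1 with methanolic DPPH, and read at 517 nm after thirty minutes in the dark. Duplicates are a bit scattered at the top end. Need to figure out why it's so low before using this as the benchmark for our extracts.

My best bet is that 18% is about right for this material. Purified fucoidan is a weak DPPH scavenger, and high published values often reflect co-extracted phenolics. The ascorbic acid result suggests the reagent is fine. I have four things to check, in order of likelihood.

1. The fucoidan may simply be low in phenolics. I'll run a Folin-Ciocalteu assay alongside a crude extract and check whether the papers used crude or purified material.

2. It may be precipitating in 50% methanol, which would raise absorbance, hide scavenging and explain the scattered duplicates. I'll look for haze at 2 mg/mL and subtract a sample plus methanol blank at every concentration, which also corrects for color.

3. The published conditions may differ. I'll compare DPPH concentration, usually 0.1 to 0.2 mM before mixing, and whether doses refer to stock or final concentrations, since my 1:1 mix halves them.

4. Powder sold as fucoidan can contain little or none, which DPPH can't tell me. Unless this lot is independently characterized, I'll look for the infrared sulfate band at 1210 to 1260 cm⁻¹ and confirm fucose and sulfur content before using it as a reference.

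The quickest test is one triplicate run with those blanks, read before and after centrifuging. If scavenging rises and the scatter shrinks, turbidity was masking activity. If it stays near 18%, I'll accept the value, confirming with aqueous ABTS, where solubility isn't a problem.

Either way, I'll benchmark the extracts against ascorbic acid or Trolox, keep verified fucoidan as a comparator, and report phenolic content alongside, since a higher DPPH score could just mean a less pure extract.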